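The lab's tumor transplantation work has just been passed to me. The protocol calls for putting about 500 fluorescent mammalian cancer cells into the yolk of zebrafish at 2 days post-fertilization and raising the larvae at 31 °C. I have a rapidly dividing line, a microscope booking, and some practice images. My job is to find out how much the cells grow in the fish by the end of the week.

I should start with a pilot at two injection sites and take pictures every day. I will use yolk and the perivitelline space, with the same cell batch and temperature. Yolk burden can increase, level off, or ebb away even for cells that do well elsewhere. Other groups have mixed experiences, so I have to establish what happens here.

Waiting until the end of the week could also conceal a rise and fall. B16 melanoma can roughly double in three days, depending on culture history, then crash at 5 to 6 days post-fertilization. That is only one model, and mine may have no peak. I will put both larval age and graft age on my axis and follow both sites to the end.

My measure, B, will be projected tumor area times mean fluorescence, added up over the main mass and secondary deposits. Once known injected cell numbers confirm proportionality, I can graph 100 × B(t)/B(0).

Should the pilot peak, I will lock in that day before the main experiment. Then B(peak)/B(0) gives me net growth, and B(final)/B(peak) tells me how much persists. A single slope would muddle the two. With no peak, I only need B(final)/B(0).

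If burden falls, I will run vehicle beside dexamethasone at a dose the pilot larvae tolerate. Preventing the fall would point toward rejection, but I could not name the responsible cells. The steroid does many things, and these fish are weeks from mature adaptive immunity. If it makes no difference, I will check whether the drug worked, the larvae stayed healthy, and the cells kept their reporter.

Distant foci need their own tally, since a shrinking graft can still spread. If vessel exit matters, I will make separate pericardial injections and measure the extravasated share of tail tumor area at 12 hours, before division contributes much.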